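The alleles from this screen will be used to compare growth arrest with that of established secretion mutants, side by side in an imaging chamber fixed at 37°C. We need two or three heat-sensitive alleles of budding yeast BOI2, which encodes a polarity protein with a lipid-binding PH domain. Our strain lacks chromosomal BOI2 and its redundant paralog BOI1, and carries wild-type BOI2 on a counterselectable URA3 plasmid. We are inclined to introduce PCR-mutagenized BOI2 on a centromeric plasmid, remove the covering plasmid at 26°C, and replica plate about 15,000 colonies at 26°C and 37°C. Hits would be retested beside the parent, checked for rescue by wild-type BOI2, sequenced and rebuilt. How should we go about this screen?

The mutagenized pool will contain many dead copies of BOI2, so we should first ask where those end up. With both chromosomal genes gone, a cell carrying a null allele should fail when we remove the covering plasmid at 26°C. Nulls therefore cost us transformants but drop out before the temperature comparison, and the 15,000 colonies we replicate should mostly carry working protein. If even one in a thousand is heat sensitive, we would have fifteen candidates. That rate is only illustrative, but a folded PH domain offers plenty of buried residues whose replacement could be tolerated in the cool and fail in the warm.

Wild-type sequence could also survive the counterselection, through recombination between plasmids or a mutation in URA3. Those cells would grow at both temperatures, as would cells with a strong bypass suppressor, so they would be passed over at little cost. More troublesome would be an unrelated heat-sensitive mutation in the host, which would look like a hit. However, wild-type BOI2 would not rescue it, and it would be left behind when we rebuild the allele. Rebuilding also tells us whether the sequenced changes are sufficient.

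Centromeric plasmids vary somewhat in copy number, and extra copies could prop up a marginal protein. That would mainly hide weak alleles, which we would not want for an arrest comparison anyway. Occasional plasmid loss will produce some dying cells at either temperature, but the parent shares that background.

Finally, some alleles might fail only above 37°C, and a hotter screen could recover more. They would be useless in our chamber, though, and extra heat would stress the parent too. Screening at 37°C selects for failure under the very condition in which we will image the secretion mutants.

We should go ahead as planned, with the shuffle at 26°C, replicas at both temperatures, and the proposed retesting, rescue and rebuilding. We can be reasonably confident of recovering two or three usable alleles.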